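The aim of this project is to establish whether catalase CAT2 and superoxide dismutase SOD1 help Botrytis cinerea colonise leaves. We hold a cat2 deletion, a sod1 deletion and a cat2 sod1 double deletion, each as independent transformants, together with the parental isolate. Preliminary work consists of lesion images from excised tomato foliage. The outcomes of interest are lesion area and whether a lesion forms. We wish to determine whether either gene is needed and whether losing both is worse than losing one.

**Rationale.** Excised tomato can understate dependence on detoxifying reactive oxygen, and a difference between single and double mutants may appear on only one host. The primary analysis will therefore compare strains across hosts.

**Eligibility.** We will interpret only genotypes whose transformants agree and whose unstressed germination and growth are normal.

**Design.** Every strain will be tested concurrently on attached bean, Nicotiana benthamiana and Arabidopsis, plus excised tomato. Each of three runs will include five plants per host and at least three inoculations per plant and strain.

**Inoculation.** Conidia, at 100,000/mL, will be ungerminated, since germlings tolerate the burst better. Bean and tomato will receive 20 µL in Gamborg's B5 containing 25 mM glucose. The Arabidopsis medium will be B5 containing 50 mM glucose and 0.3% agar. N. benthamiana will receive spore-bearing water-agar plugs over 10 µL of bean medium.

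**Outcomes.** At 48–60 hours, infected area minus droplet area will be expressed relative to the parental mean for the same host and run. We will also report the proportion of inoculations yielding lesions.

**Primary model.** Strain, host and strain × host will be fixed effects, with run and plant accounted for. If the interaction is supported, all contrasts, including double versus single mutants, will be given by host. Any finding of dispensability will name the assays concerned.

**Mechanism.** We will inoculate wild-type Arabidopsis and an RBOHD activation-impaired line, chosen because the knockout has altered growth and defence hormones. To discount the parent's slight benefit, we will estimate R = (mutant/parent on impaired plants) / (mutant/parent on wild-type plants). A confidence interval lying above one will support preferential rescue, which we expect to be partial.

**Limits.** The panel rests on little evidence and confounds species with detachment and inoculation format. We will attribute nothing to species without comparing attached and detached leaves of one species, and will pilot any new cultivar or gene class.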